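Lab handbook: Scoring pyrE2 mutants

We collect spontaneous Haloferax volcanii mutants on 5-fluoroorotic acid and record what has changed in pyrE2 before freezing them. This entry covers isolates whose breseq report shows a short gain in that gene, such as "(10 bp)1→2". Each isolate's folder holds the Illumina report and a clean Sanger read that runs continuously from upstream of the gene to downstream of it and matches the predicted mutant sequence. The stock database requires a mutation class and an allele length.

1. Accept the call as a tandem duplication. Where insertion sequences are active, short-read analysis can report a whole inserted element as just its duplicated target. Here, one continuous Sanger read covers both copies and both flanks, which shows that nothing lies between the copies.
2. Enter "small insertion" and add the duplicated length to the parental length, because those bases are the entire gain. A 10 bp gain causes a frameshift.
3. Freeze the isolate without further PCR, since its structure is already established.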